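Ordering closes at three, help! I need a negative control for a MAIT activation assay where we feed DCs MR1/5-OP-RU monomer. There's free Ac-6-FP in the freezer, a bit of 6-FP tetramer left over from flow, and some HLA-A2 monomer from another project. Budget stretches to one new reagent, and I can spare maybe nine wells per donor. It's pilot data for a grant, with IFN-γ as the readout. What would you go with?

Order MR1/Ac-6-FP monomer, from the same supplier and in the same format as your 5-OP-RU monomer, matching species and biotinylation. It gives the DCs the same protein with a non-stimulatory ligand, so it tests whether the response depends on the agonist. If it isn't available today, MR1/6-FP monomer is a good substitute.

Your freezer stocks don't do that job. Free Ac-6-FP acts on the cells' own MR1 and doesn't control for added protein, while the tetramer brings streptavidin, different valency and possibly azide. HLA-A2 is the best fallback if nothing arrives in time, but it only controls for adding a refolded protein and could stimulate peptide-specific T cells in a bulk population.

I'd use the nine wells as three triplicates of DCs plus MAIT cells: no monomer, control monomer and agonist monomer. Match the concentration, pulse time and washes, using the lowest dose that gives a clear agonist response, often low picomolar with DCs. High doses of MR1/6-FP tetramer can stimulate when fed to DCs, and your control monomer might too. If you haven't established a dose, titrate both monomers on one donor first and pick one where the control stays at background. Aliquot both monomers on arrival and keep them at minus 80°C.

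Ask for endotoxin figures when you order, because contaminated protein can make DCs release IL-12 and IL-18, which drive MAIT IFN-γ without TCR recognition. If the control sits near the no-monomer wells and the agonist is clearly above both across three or so donors, you have a convincing pilot figure.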